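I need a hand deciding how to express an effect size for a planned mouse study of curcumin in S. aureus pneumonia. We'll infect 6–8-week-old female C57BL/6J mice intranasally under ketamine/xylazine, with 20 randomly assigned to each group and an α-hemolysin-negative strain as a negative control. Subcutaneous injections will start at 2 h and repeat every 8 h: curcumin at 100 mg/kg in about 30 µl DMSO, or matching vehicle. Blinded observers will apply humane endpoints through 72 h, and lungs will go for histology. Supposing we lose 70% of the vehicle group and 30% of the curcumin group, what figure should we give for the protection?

The figure traces back to the dose, roughly 2 mg of curcumin per injection. Some will precipitate under the skin as the DMSO disperses, and much of what is absorbed will be conjugated or reduced before reaching the lung. Those losses limit potency, but they do not bias a survival comparison, provided the effect is attributed to the administered regimen. DMSO could itself influence inflammation or illness, but both arms receive the same amount, so it is unlikely to explain such a large gap.

Each mouse then becomes either a survivor or an event, with humane euthanasia counted as an event and all twenty kept in the denominator. The α-hemolysin-negative group stays outside this calculation. Deaths after 72 h go unobserved, so the figure needs that time limit attached.

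Losses of 14/20 and 6/20 give a risk ratio of 0.43, with an approximate 95% confidence interval of 0.21–0.89. Protection is therefore a 57% relative reduction in death or humane endpoint by 72 h compared with vehicle. It should be reported alongside the absolute reduction of 40 percentage points (interval roughly 9–62), the raw counts and the Kaplan–Meier curves.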